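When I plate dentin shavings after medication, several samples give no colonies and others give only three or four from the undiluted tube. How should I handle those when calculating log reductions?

Keep them all, and treat the zeros as below the detection limit. That limit is one colony scaled to the whole sample: plating 100 µL from 1 mL gives 10 CFU per sample. If controls average 6 logs, report that sample's reduction as greater than 5 logs. Divide by dentin mass if you weighed the shavings.

Use the three or four colonies as counted, but label them as estimates below the usual quantification range. In the same example, three colonies means 30 CFU, or about a 4.5 log reduction. Calculate each reduction from that tooth's baseline, or from the mean of the log control counts.

To compare groups, use censored (Tobit) regression on log counts, or more simply a rank test with the negatives tied lowest. Report the number of culture-negative samples too, and if most are negative, compare those proportions with Fisher's exact test. If you need a mean reduction, substitute the detection limit and state that this is conservative.

Next time, plate or membrane-filter more of the suspension and enrich the remainder in broth. Use a validated neutralizer as well, since medicament carryover can produce false zeros.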